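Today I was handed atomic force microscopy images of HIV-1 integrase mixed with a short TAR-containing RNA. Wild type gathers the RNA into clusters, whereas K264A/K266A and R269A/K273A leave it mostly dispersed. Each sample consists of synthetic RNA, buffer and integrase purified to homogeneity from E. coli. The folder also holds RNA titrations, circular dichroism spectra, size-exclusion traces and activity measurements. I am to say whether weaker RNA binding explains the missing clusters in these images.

These two mutants make me think of INI1/SMARCB1. It binds the same C-terminal residues as RNA, and both substitution pairs impair the two interactions similarly. That prevents an RNA-only explanation when a phenotype comes from cells or cell-derived particles, where INI1 is available to be lost.

Here, though, the clusters form from synthetic RNA and pure, bacterially made integrase. There is no INI1 in the wild-type sample or in either mutant sample, so losing contact with it cannot explain the difference. An INI1 assay would add nothing to this question. The ordinary analysis is the right one.

1. I will check that protein concentration, RNA concentration, salt and deposition conditions match across samples. Salt deserves attention because high concentrations weaken RNA binding.
2. I will subtract background from the titrations and fit the binding curves. What matters most is whether the mutants bind less RNA at the concentrations used for imaging.
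3. I will compare the spectra for signs of misfolding and use the activity measurements as a further check on protein quality.
4. I will examine the size-exclusion traces. Altered oligomerisation could change clustering in its own right, so any shift would qualify my conclusion.
5. I will score coded images using one height and area threshold, treating independently prepared mixtures as replicates. Protein-only and RNA-only fields will show whether clusters need both components, and I will request them if they are missing.

If the mutants are folded, assemble normally and bind little RNA under the imaging conditions, I will write that weakened RNA binding accounts for their failure to cluster it in this purified mixture. That answers the question I was given, so I can start on the titrations now.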